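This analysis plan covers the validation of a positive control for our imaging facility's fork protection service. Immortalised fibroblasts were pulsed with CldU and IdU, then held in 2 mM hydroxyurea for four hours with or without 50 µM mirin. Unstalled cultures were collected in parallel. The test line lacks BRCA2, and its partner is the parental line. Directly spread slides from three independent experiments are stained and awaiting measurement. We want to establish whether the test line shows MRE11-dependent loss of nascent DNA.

A labelled tract stays visible until both of its labelled strands are gone. Direct spreading can therefore miss degradation that removes only one strand of a reversed fork's arm, as appears to occur when RAD52 is inhibited. In that setting, permeabilised cells need digestion with S1 nuclease before spreading to remove the surviving strand. Our test line is BRCA2-deficient, and its stalled forks lose both nascent strands. That loss shortens ordinary fibres, so we will analyse the existing slides without adding a digestion.

1. A colleague will code the slides so that the scorer knows neither genotype nor treatment.
2. We will image fields across each slide and select well-separated fibres with adjoining CldU and IdU tracts. Tangled fibres and those running out of the field will be excluded.
3. We will measure both tracts in at least 150 fibres per condition per experiment and calculate IdU length divided by CldU length for each fibre.
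4. We will take the median IdU length and median ratio for each sample. The independent experiment will be the unit of replication.
5. We will inspect the unstalled samples for baseline differences, then express each stalled median relative to the unstalled median of the same line. This keeps slower synthesis from being mistaken for degradation.
6. We will compare the test line with the parental line after hydroxyurea, and then compare the test line with and without the MRE11 inhibitor mirin. We will report each experiment's values alongside the mean differences and confidence intervals.

The line will be accepted as a positive control if arrest consistently shortens its IdU tracts more than the parental tracts and mirin restores them towards their unstalled length. If it fails, we will check its identity, its BRCA2 status and the effectiveness of the arrest before repeating the experiment.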